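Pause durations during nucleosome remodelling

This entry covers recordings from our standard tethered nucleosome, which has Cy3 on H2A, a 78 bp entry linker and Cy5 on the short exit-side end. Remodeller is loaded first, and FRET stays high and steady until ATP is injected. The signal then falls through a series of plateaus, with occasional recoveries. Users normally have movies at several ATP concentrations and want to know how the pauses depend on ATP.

Read the falling signal as sliding and use standard step analysis. Extra controls are called for when a dye on entry DNA must pass into the wrapped core, where it may impede movement and cause abortive resets. Our Cy5 is on the exit side and travels away from the core, so that cause is absent.

1. Select one octamer labelling class. The two copies of H2A lie at different distances from Cy5, and pooling them blurs the plateaus.
2. Remove blinks and end each trace at bleaching. A dark acceptor would otherwise look like a large forward step.
3. Calculate FRET as acceptor intensity divided by the sum of donor and acceptor intensities. Correct for background, leakage and detection efficiency first, so that movies are comparable.
4. Use the enzyme-bound period before injection as the baseline. Binding can alter FRET in some assays, but this steady level already includes any such contribution.
5. Fit plateaus with the same step-finding settings throughout. Changing the settings between concentrations could create a false trend.
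6. Score recoveries separately as apparent backward movements. Mixing them with forward steps would distort the forward kinetics.
7. Stop scoring when FRET nears its floor. Further sliding is invisible there and would be mistaken for a long pause.
8. Plot the mean duration of each pause against ATP concentration, with errors from resampling molecules. A pause that shortens as ATP increases contains an ATP-dependent event.

No additional substrate comparison is needed for this construct. If you later redesign it with an internal entry-side dye, check that version beside unlabelled nucleosomes on a native sliding gel and record it without ATP. Evidence for obstruction is limited and experience in other labs is mixed, so your own gel should decide.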